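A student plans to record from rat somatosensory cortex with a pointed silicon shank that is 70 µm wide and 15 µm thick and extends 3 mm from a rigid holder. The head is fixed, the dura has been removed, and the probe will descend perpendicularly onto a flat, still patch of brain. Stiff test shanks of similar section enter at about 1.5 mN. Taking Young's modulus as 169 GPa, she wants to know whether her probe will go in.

**When is it unsafe to assume that tissue pins the tip?**

On curved, mobile, tough-sheathed targets such as ganglia, the tip can skate or the tissue can roll. These require the fixed-free length factor, K = 2, and about eight times the bending stiffness.

**Does that apply here?**

No. She is entering flat, stable cortex perpendicularly, so the usual fixed-pinned factor, K = 0.7, is reasonable.

**Is the probe stiff enough?**

Yes. With I = wt³/12, the buckling load π²EI/(KL)² is about 7.4 mN, five times the entry force. She can proceed.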